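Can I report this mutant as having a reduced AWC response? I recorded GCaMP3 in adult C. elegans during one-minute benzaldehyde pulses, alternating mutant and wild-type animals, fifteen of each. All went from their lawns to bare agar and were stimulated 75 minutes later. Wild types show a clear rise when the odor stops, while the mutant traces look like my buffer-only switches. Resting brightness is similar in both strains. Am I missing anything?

Traces like these arise because AWC calcium rises when an attractive odor is withdrawn, making GCaMP3 brighter. Even wild-type adults can lack that rise when imaged straight from food. Your animals, however, all spent 75 minutes off food, and the interleaved wild types responded. Recent feeding does not explain the difference, and your odor delivery works.

Go ahead with the usual analysis. For each worm, take F₀ from the same baseline window and calculate ΔF/F₀ = (F − F₀)/F₀. Find the peak in a fixed window after removal, plot every animal with the group mean and buffer controls, and estimate the genotype difference with a confidence interval.

If that supports what you see, report a reduced odor-removal response under these conditions. Signals below detection remain possible, so avoid claiming that the mutant cannot smell. State the 75 minutes in your methods. Reports on the feeding effect are mixed, so check fed against starved animals yourself if you ever want to drop that wait.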